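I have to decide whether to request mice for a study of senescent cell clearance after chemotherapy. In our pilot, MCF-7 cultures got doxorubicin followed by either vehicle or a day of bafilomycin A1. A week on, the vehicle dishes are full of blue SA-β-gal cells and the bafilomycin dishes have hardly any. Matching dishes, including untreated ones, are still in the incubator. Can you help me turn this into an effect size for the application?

The natural first move is to put the drop in blue cells into a power calculation. However, a day of bafilomycin can leave this lysosomal stain nearly blank a week later while the cells remain large and rich in p21. You could commit animals to a clearance effect that does not exist.

Remeasure the spare dishes with SA-β-gal excluded from the score. Give some EdU for 24 hours, and find the fraction that is EdU-negative and above the untreated 95th percentile for both size and p21. Harvest and count others, fix in 70% ethanol, and stain with propidium iodide and RNase. Collect at least 10,000 events and gate single cells above 4C, keeping the giants.

Multiply each fraction by cells per dish. Using the imaging totals, estimate the reduction as 1 − (bafilomycin total ÷ vehicle total), and see whether polyploid totals and a death assay support it.

Evidence outside one colon line is thin, so verify that imaging tracks staining in your vehicle arm. Request mice only if the reduction survives rescoring.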